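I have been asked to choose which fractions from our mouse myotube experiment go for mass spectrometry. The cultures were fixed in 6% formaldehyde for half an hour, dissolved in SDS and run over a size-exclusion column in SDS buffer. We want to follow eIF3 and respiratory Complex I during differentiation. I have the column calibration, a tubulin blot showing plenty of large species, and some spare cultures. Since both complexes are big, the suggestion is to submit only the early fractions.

Before discarding anything, I need to know what holds these complexes together in SDS. Only covalent links will, and the tubulin blot vouches for those in the cytosol alone. That is encouraging for eIF3. Complex I projects into the mitochondrial matrix, and even fixation this heavy can leave most of its subunits unlinked. I should expect them late, mostly at tens of kilodaltons, in the very tubes we planned to skip.

So I will first blot across the whole run for an eIF3 subunit and several Complex I subunits, heating aliquots to 95 °C to reverse the links. For each peak I will divide apparent mass, calibrated in SDS, by monomer mass. Values near one throughout Complex I would suggest dissociation.

The spare cultures can supply a native separation. If the complex is whole there, crosslinking probably fell short, and I will follow it natively.

The evidence for this matrix behavior is narrow and comes from human cells, so my blots must decide for myotubes. The late fractions stay on the list.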